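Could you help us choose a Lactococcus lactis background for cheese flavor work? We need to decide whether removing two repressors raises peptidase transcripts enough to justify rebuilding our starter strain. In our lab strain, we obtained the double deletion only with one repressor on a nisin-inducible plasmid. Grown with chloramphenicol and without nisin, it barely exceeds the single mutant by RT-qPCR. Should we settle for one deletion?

Postpone that decision, because leaked repressor could be hiding the gain, and your double may live happily without its plasmid. Freeze it, subculture daily without chloramphenicol or nisin, and keep the first sensitive colonies. Verify the deletions and plasmid loss by PCR, then sequence them alongside the parent and uncured stock. If another gene has changed, check whether restoring it impairs growth and whether disrupting it alone alters peptidase transcripts. Choose using expression and growth from plasmid-free strains in additive-free medium. Return to depletion only if you cannot obtain healthy clones free of suppressors.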